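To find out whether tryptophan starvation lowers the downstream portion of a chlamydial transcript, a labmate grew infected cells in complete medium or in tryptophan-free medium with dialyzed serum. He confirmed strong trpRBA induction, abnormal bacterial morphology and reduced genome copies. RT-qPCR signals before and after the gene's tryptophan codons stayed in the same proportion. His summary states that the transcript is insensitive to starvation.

The summary goes beyond the data. All three checks can be satisfied by medium withdrawal while even ytgCR, a responsive gene, shows no polarity. Residual host tryptophan may sustain tRNA charging, although that explanation is inferred and the evidence comes from one gene in serovar L2.

He should rerun the experiment with replete medium, tryptophan-free medium plus vehicle, and tryptophan-free medium plus 120 µM indolmycin. Treatment from 8 to 28 hours after infection is a starting point in HeLa cells. A titrated interferon-gamma arm provides confirmation.

Above all, he needs to see a known polarity response, such as ytgD:ytgA falling relative to controls. A low value alone is insufficient, because ytgD normally sits at least fivefold below ytgA. He should retain indolmycin regardless, since polarity across an operon does not ensure polarity inside a gene.

He can then compare 2^(Ct5′ − Ct3′) between arms, using primers of 95–105% efficiency and similarly spaced groEL_1 and ompA amplicons for specificity. Until then, his finding is that no polarity was detected under medium-only limitation.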